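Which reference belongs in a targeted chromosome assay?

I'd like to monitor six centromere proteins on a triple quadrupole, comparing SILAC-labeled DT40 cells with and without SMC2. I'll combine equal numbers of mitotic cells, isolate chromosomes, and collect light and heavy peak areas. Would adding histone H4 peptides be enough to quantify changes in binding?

Best answer: Monitor all four core histones and inspect their uncorrected ratios. Your mixing order makes SMC2-depleted chromosomes apparently lose almost half their histones, and referencing H4 alone won't give interpretable numbers.

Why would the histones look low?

Real loss is unlikely, because histone per DNA holds steady. Fragile chromosomes might disappear during isolation, or depleted cultures might provide fewer mitotic chromosomes per cell. Evidence is thin, and neither explanation is proven.

If your histones fall together, isolate the populations separately, combine equal DNA, check that the histones agree, and then divide each target's ratio by H4's.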